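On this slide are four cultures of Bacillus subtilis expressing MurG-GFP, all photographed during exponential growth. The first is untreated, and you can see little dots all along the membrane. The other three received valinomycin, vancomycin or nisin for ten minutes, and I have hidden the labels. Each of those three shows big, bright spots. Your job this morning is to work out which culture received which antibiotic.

Look first at the signal outside the big spots, because all three drugs make those. If small membrane foci remain, choose valinomycin. You might expect depolarization to scatter MurG, but it apparently clusters some of the fluid domains MurG occupies and spares others. If the small foci have vanished, choose vancomycin, which probably draws lipid II away from them. If the cytosol has brightened too, choose nisin, which binds lipid II and makes pores. These are qualitative patterns from one drug per class, so an unknown would need direct tests of potential and wall synthesis.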